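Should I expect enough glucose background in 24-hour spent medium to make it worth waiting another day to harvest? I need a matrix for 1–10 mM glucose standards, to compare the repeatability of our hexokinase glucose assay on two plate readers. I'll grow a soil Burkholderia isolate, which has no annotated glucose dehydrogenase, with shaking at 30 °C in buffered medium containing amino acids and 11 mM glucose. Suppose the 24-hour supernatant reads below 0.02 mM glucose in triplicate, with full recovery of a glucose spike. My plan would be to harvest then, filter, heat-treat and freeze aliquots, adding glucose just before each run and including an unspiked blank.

Below 0.02 mM, residual glucose would be under 2% of the lowest standard and under 0.2% of the highest. Using up 11 mM in a day is plausible for a well-aerated Burkholderia culture, although amino acids in the medium and an unfamiliar isolate mean I would trust the measurement over that expectation.

Could the reading be that low with glucose still present? Something in the spent medium might inhibit hexokinase or the coupling enzyme, or consume the reduced cofactor, but any of those should also depress the spike, which is fully recovered. The cells might instead have oxidised glucose to gluconate or 2-ketogluconate, and a missing annotation doesn't exclude that. It would matter if I were claiming that the carbon had been assimilated. Here I only need the glucose gone. Those acids aren't read as glucose by this assay, the medium is buffered, and spike recovery shows that whatever has accumulated leaves the chemistry working.

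Now suppose later runs showed a background after all, or standards that drifted. Heating could conceivably release a little glucose from secreted material or add some absorbance at 340 nm, but the unspiked blank goes through the same treatment and would reveal it. A small constant offset would also be shared by both readers and have little bearing on their scatter. Falling standards would suggest surviving cells or enzymes consuming the added glucose, which could masquerade as poor repeatability. Filtration, heat treatment, frozen storage and adding glucose just before each run leave very little opportunity for that. Aliquots from one harvest also give both instruments the same matrix throughout.

Another day of growth could remove at most the last 0.02 mM, an improvement that wouldn't change a comparison made between 1 and 10 mM. Meanwhile, the ageing culture could release more protein, pigment or polysaccharide into a matrix that already behaves well. I see nothing to gain from the wait, so with those readings I would harvest at 24 hours and prepare the aliquots as planned.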